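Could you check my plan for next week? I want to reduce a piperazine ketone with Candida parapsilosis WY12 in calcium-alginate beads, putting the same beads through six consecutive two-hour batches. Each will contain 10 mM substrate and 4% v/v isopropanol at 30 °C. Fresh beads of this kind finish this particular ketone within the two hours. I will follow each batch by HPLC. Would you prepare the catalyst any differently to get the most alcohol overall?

I would keep your preparation. Calcium beads give up conversion when a piperazine ketone is sluggish, and in that case fresh zinc-gelled WY12 beads get some 10–30 percentage points further in a day. Yours is finished in two hours, so there is no such shortfall to recover. Your schedule also favors calcium. On a readily reduced ketone, expect calcium beads to have somewhat under half their activity by the sixth short cycle, and zinc beads only about a tenth.

Dissolve 0.8 g sodium alginate in 40 mL water for an hour at 50 °C. Once it is cool, mix in 4.0 g lyophilized cells in 20 mL water for another hour. Form 1.5–2.0 mm beads in chilled 2% w/v calcium chloride, harden them for 12 hours, and give them three 100 mL rinses of 50 mM Tris, pH 7.5.

Load 300 mg wet beads per mL of your reaction mixture in 25 mM Tris, pH 7.0. Every two hours, sample, drain and add fresh mixture. Run all six batches on calcium beads.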